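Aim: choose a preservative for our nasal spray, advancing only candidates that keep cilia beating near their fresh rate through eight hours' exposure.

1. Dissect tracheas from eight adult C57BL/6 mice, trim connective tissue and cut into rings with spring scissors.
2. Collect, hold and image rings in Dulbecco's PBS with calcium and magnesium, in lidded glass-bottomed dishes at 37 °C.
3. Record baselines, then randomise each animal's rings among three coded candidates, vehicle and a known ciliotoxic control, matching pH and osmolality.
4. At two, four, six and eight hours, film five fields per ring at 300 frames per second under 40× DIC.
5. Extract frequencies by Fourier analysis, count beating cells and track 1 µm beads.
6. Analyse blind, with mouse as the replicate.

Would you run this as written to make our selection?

Ciliary beat frequency reflects the ATP reaching the dynein motors, as well as temperature, pH and cell integrity. A ring that is running short of fuel can therefore look much like one that is being poisoned, so it helps to ask what your rings would do over eight hours with entirely harmless candidates.

Dulbecco's PBS with calcium and magnesium contains no glucose or other energy source unless you buy the supplemented version. That is adequate for dissection and brief imaging, but at 37 °C the epithelium must keep beating and pumping ions from its own reserves. There is a substantial risk that it slows or loses beating cells in the later hours. Your vehicle group would reveal this, but could not rescue the selection, because your criterion is staying near the fresh rate and every candidate might fail it. Normalising to vehicle would only compare preservatives in starved tissue, which may be unusually vulnerable. The toxic control would still stop the cilia, giving little warning.

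The other risks look manageable. Filming at 300 frames per second comfortably resolves beating at roughly 10 to 25 Hz. Fourier analysis can favour surviving cilia, but counting beating cells covers that, and bead tracking should expose ineffective strokes. Lids limit evaporation, matched pH and osmolality remove two common causes of false toxicity, and baselines with randomisation account for cutting damage.

I would change the bathing solution before running this. Collect, hold and image the rings in a serum-free, HEPES-buffered medium containing glucose, calcium and magnesium at pH 7.4, and prepare every treatment in it. Serum could bind preservatives and make them look safer. Then confirm on a few vehicle-only rings that beating stays near baseline for eight hours before committing the remaining mice. I am fairly confident that plain PBS puts the selection at risk, although I cannot predict how early any decline would start.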